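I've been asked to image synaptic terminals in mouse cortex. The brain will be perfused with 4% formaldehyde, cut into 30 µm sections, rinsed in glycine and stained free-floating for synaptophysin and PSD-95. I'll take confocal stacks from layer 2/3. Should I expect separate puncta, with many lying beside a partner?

I'll be reading arrangement from chemically preserved material, and crosslinking can gather things that were apart in life. The fixative and markers remind me of synaptosomes. Formaldehyde clumps those in suspension, even when cold and quenched, and can create false synapses. That is why they are better fixed with the crosslinker EGS and captured on positively charged glass.

But such clumping needs loose particles that can meet. My terminals will be fixed inside an intact brain, held by the tissue around them. The sections float only later, and the terminals within them stay put.

So I expect punctate staining with many neighbouring presynaptic and postsynaptic spots, within confocal resolution. I'll perfuse with formaldehyde and stain as written.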